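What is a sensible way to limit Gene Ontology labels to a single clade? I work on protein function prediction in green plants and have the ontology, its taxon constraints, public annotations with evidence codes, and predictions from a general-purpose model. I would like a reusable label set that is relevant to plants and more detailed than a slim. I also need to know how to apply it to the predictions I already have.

Start with what has been shown experimentally anywhere in the clade, and expand toward the root. Subtracting banned terms with all their descendants removes too much, because certain broad terms were written with animals in mind while their subterms or regulators were adopted for plant genes.

1. Combine the clade's experimental terms with any terms constrained to occur only there.
2. Bring in all their ancestors, keeping track of why each entered.
3. Flag constraint violations and review them individually. Actual plant processes belong even under a banned parent. Annotations that seem to be predictions with manual codes should be thrown out, after which you derive the ancestors again.
4. Translate each prediction outside the set into the deepest allowed ancestor on every upward path. You may get several, all hypothetical, so retain the source term.

To audit the outcome, justify every experimental annotation lost, find out how any animal terms survived, and scan the exclusions for overlooked functions such as seed dehydration.

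Coverage will be poor in little-studied clades. Better prediction accuracy has not been demonstrated either, so measure it on held-out experimental annotations.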